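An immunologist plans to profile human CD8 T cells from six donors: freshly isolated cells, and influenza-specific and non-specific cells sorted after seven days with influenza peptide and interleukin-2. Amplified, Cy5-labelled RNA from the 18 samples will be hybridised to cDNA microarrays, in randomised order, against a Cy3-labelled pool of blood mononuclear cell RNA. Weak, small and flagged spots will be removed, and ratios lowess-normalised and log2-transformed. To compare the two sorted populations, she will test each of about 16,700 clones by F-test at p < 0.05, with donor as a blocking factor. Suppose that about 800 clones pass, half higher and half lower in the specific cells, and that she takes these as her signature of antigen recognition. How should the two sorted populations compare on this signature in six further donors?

The two populations will probably look much the same on this signature in the new donors, because the list is about what chance alone would produce.

Testing 16,700 clones at p < 0.05 gives roughly 835 passes even if nothing differs. She has about 800, and an even split between higher and lower is also what noise would give. Randomisation, normalisation and blocking do not correct for multiple testing. The signature will separate the original samples because it was selected on them, but in fresh donors only around 5%, or 40 clones, should pass again, and about half of all the clones will keep their direction. A few real differences may be buried in the list.

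This does not establish that the populations are alike. Peptide-driven cells should differ in proliferation and effector genes, so finding no excess over chance suggests low power or a technical problem. She should check sort purity, sample identity and RNA amplification, then reanalyse with moderated statistics and false discovery rate control before validating any surviving genes.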